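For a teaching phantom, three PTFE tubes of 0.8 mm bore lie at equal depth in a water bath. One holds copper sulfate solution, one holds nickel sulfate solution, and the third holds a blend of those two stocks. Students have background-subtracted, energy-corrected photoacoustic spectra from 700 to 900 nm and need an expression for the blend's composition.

Photoacoustic amplitude scales with absorption, and the absorptions of independent solutes add. Tube spectra can mislead when the wall creates another absorbing form, as when aqueous indocyanine green sticks to PTFE and apparently aggregates. These tubes contain only stable sulfates that stay dissolved, so ordinary linear mixing applies.

For a copper stock fraction f, assuming similar heat-to-sound conversion, S_blend = f × S_Cu + (1 − f) × S_Ni. Define x = S_Cu − S_Ni and y = S_blend − S_Ni at each wavelength. Then y = fx, and least squares gives f = Σxy / Σx². Use the measured spectra directly.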